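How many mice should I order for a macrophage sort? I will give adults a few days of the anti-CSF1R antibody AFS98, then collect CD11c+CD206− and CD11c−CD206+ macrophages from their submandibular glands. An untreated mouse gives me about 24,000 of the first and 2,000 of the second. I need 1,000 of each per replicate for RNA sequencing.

Best answer: Most people would first scale both yields by the drop in total macrophages. That drop mostly describes the abundant CD11c+ cells, which AFS98 depletes markedly. Both subsets need CSF1R to develop, but established cells can respond unequally to brief blockade. Labs disagree about CD206+ cells, which may be relatively spared or largely lost, so check your own regimen.

For each subset, calculate mice per replicate as required cells × safety factor ÷ (untreated yield × retained fraction). Round up and take the larger answer.

Until you have counts, assume that both retain only 0.05–0.2. At 0.05, you would collect 1,200 and 100 cells per mouse. With a safety factor of 1.5, those yields require two and fifteen mice, so budget for fifteen.

Before ordering them, dose a few mice with AFS98 and a few with isotype control. Count each subset in absolute cells per gland, and stain sections for IBA1 with CD206 to distinguish loss from poor extraction. Then recalculate using each treated-to-isotype ratio. If CD206+ cells mostly survive, CD11c+ cells could become limiting, and two mice might suffice.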